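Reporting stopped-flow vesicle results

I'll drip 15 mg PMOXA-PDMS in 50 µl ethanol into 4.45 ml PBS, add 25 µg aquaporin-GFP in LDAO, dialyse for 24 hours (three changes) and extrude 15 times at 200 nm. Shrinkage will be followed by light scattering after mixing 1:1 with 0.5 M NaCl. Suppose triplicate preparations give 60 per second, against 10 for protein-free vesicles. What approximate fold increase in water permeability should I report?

Let's start with what connects rate to permeability. Permeability is proportional to the shrinkage rate times the vesicle radius, divided by the osmotic gradient. Both samples start in PBS and meet the same NaCl, which crosses the membrane far too slowly to matter here, so the gradient cancels. We are left with 60/10 times the ratio of radii.

Could protein and detergent disturb assembly enough to change that radius? To explain the whole effect, the protein vesicles would have to be six times smaller, roughly 30 nm across against 200 nm. We are adding only one part protein to 600 parts polymer by mass, then dialysing and extruding both preparations through the same pores. Extrusion does not enlarge small vesicles, but scattering is dominated by the larger ones. A difference of roughly 10 to 20% is plausible, which would leave us between about fivefold and sevenfold.

Next we ask whether the additives could loosen the membrane. Ethanol starts at about 1% in both preparations and dialyses away. LDAO could raise permeability if enough stayed in the polymer, but it is a small detergent with a fairly high critical micelle concentration, and we dilute it heavily and dialyse with three changes. Traces are unlikely to produce a sixfold change. Giving the protein-free vesicles the same LDAO buffer covers this when we attribute the effect to aquaporin. The GFP tag is too sparse to matter optically, and a steady fluorescence background would not alter the rate constant anyway.

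So we report an approximately sixfold increase in osmotic water permeability over protein-free vesicles, quoting the rates of 60 and 10 per second and the measurement temperature. If dynamic light scattering shows a modest size difference, we multiply six by the protein-to-control radius ratio.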